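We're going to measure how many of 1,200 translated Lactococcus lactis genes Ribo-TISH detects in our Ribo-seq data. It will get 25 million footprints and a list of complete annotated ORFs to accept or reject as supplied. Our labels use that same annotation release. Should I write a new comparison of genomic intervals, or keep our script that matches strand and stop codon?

Coordinate mismatches between annotations are the common headache, but you have one release throughout. Matching on a single landmark does raise another question, because something incomplete can carry the landmark and be counted as complete. In open searches of bacterial data, Ribo-TISH mostly reports short internal fragments, which share their genes' stops and inflate sensitivity. That is why such searches need about 70% reciprocal overlap.

For this to happen, though, the caller must be free to choose a start. Yours only gives a verdict on complete ORFs, whose boundaries are identical to those of your labels. Every stop match is therefore a 100% overlap, and a length requirement would reject none of them.

Keep your script. Count each labeled gene once if an accepted ORF has its strand and stop, divide by 1,200, and report that as sensitivity for detecting translation of annotated ORFs.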